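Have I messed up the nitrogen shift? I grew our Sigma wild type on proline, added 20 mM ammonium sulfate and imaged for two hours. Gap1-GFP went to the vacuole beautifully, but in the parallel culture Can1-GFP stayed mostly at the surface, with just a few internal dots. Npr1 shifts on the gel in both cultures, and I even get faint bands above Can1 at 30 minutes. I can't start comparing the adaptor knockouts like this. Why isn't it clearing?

Your shift worked, as Gap1 and Npr1 show. Ammonium acts on both permeases through Bul1 and Bul2, and your faint bands are probably ubiquitinated Can1, but internalised Can1 largely recycles to the surface. To compare adaptors with ammonium, block recycling by deleting YPT6 in each strain.

Alternatively, use arginine, which exposes Can1's Art1-binding region. Grow on proline again, add 5 mM arginine and image at 0, 30, 60, 120 and 180 minutes, alongside ammonium alone. If your construct is GAL-driven, add glucose beforehand to stop new synthesis. Confirm delivery by blotting for free GFP.

Once wild type clears, compare the art1, bul1 bul2 and triple deletions, since both routes can contribute. If arginine disappoints, try 50 µg/ml cycloheximide on cells grown on ammonium without arginine, lysine or histidine, where removal requires Bul1/2. On proline, cycloheximide appears to bypass all three adaptors, masking differences between your knockouts.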